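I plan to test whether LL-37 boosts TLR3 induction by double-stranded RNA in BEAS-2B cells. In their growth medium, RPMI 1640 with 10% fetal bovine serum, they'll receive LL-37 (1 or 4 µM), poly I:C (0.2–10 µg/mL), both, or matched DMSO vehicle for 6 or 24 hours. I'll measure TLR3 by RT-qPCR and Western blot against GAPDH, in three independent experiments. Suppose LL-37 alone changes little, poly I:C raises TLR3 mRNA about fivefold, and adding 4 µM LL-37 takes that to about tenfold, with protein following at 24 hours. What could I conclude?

Consider what your cells meet when the treatment goes on. LL-37 is cationic and amphipathic, so it can permeabilise membranes, and damage could distort TLR3 relative to GAPDH. But 4 µM, about 18 µg/mL, is below the range usually needed for substantial epithelial killing, and in 10% serum much of it binds lipoproteins and other proteins. Poly I:C binds some too. For damage alone to double your ratio, GAPDH would have to fall by about half relative to TLR3, or a large, selective fraction of cells would have to disappear. That is unlikely when LL-37 alone changes little and protein follows mRNA. Steady GAPDH Ct values and an LDH reading from the combination wells would readily confirm it.

Over the next few hours, the cells take up poly I:C, partly complexed with LL-37, and mount an interferon response that induces TLR3, with protein accumulating later. The complexes may improve delivery to endosomal TLR3 or to cytosolic MDA5 and RIG-I, and any of these could raise TLR3 expression. That leaves the mechanism open without undermining the effect you're testing.

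You could conclude that 4 µM LL-37 enhances poly I:C-induced TLR3 expression in BEAS-2B cells under these conditions, roughly doubling the mRNA response, with a corresponding protein increase at 24 hours. Since the peptide does little alone, this is potentiation of the response to double-stranded RNA. Claiming that it acts through TLR3 itself, or that the extra receptor increases signalling, would need a knockdown or functional experiment.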